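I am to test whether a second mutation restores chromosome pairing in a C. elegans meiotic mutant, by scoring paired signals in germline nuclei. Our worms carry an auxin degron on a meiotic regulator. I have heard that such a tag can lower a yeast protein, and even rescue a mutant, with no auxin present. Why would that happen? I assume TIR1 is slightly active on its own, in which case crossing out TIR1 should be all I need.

My explanation doesn't fit the yeast case. The uninduced tag cuts Ndt80 to about a tenth even in cells that have no TIR1. It hardly disturbs otherwise normal meiosis, but gives about half of spo13Δ cells their second division back. Nobody knows how it lowers the protein. The shortage is probably what rescues, though altered activity is possible too.

So crossing out TIR1 won't settle anything about the tag itself. I need worms without the tag, whatever the mechanism. It isn't established how often other proteins are affected, which means finding out for ours.

I'll score pairing in the single and double mutants, each tagged and untagged, all off auxin. I'll also compare the regulator's abundance at matched germline stages, using an antibody to the regulator so that both versions are visible.

If the tagged single mutant pairs better than the untagged one, I'll call the tag a suppressor. If only the tagged double recovers, I'll describe a joint effect. If the untagged double recovers, the second mutation gets the credit.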